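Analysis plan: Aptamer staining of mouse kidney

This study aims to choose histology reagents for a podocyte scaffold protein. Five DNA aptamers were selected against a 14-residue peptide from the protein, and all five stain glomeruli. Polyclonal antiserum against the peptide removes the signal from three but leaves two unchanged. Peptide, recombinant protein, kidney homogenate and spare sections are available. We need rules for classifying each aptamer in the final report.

The two unblocked aptamers will initially be classified as unresolved. Antibodies may cover only one of two epitopes on this peptide, so persistent staining cannot establish off-target binding.

The primary measure will be binding to antibody-held peptide. Protein A beads carrying the blocking antibodies will receive 3 µM peptide or buffer, then 1 µM of one aptamer. Each incubation will last an hour and end with three washes. DNA will be eluted in 0.15 M NaOH, neutralised with equimolar HCl and quantified in replicate by real-time PCR against standards. Enrichment will equal copies with peptide divided by copies without. A blocked aptamer will serve as the negative control. The supporting evidence is too limited to supply a cutoff.

Tissue specificity will be assessed by pre-incubating and staining with 250 nM aptamer plus 12.5 µM recombinant protein. Signal should fall for the candidate but not for an aptamer against an unrelated protein.

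Enrichment, selective competition and a positive antibody blot after homogenate pull-down will together justify retention as "consistent with an uncovered epitope", without excluding additional targets. Failure despite working controls will favour off-target binding.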